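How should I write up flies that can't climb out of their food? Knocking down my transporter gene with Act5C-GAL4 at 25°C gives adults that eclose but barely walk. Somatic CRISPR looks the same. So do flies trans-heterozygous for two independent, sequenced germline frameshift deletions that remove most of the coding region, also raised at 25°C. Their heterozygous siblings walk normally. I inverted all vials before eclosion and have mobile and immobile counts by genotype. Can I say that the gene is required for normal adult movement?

Most people would compare the fraction of immobile adults with that in controls and report a requirement, and here that is right.

The time to hesitate is when the only evidence comes from RNAi and somatic CRISPR. Flies become sluggish for many reasons, so two reagents can produce matching sickness through unrelated side effects, even when the gene is dispensable. Your trans-heterozygous deletion flies settle that concern. They lack the gene's function and show the same defect at the same temperature. Combining independent alleles also makes an unrelated recessive mutation an unlikely cause.

You can therefore do the ordinary analysis.

1. Tabulate mobile and immobile adults by genotype and vial, using one definition of immobility and one scoring age.

2. Compare genotype totals with Mendelian expectations, counting immobile adults as survivors. If both parents carried a deletion over a balancer whose homozygotes die, one third of adults should be trans-heterozygous. A shortfall would suggest some earlier death as well.

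3. For each genotype, divide immobile adults by all adults and give a confidence interval. Compare nulls with their siblings, treating vials as replicates, for example in a binomial model with a vial effect.

4. Analyze the knockdown and somatic CRISPR flies against their own controls in the same way, and present them as supporting evidence.

5. Describe both deletions, and note whether they touch any other gene. Add a genomic rescue if you can, since it strengthens the assignment to your transporter.

Then write that the gene is required for normal adult movement at 25°C, leading with the mutant data. You have no reason to run the reagents in the null background. That experiment separates artifacts from genetic compensation when nulls look normal, and yours are plainly affected.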